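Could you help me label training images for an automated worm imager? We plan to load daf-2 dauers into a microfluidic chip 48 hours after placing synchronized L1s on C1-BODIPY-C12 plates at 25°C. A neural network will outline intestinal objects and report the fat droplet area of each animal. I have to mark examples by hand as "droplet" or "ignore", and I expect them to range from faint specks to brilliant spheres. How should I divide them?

Most people would start by marking the brilliant spheres "ignore", taking them for gut granules. That would teach the network to discard fat in every animal it sees. In day 0 daf-2 dauers labelled by your protocol, the bright structures are predominantly lipid droplets. A good validation score would not expose the mistake, because it would only measure agreement with your own labels.

Mark well-defined intestinal bodies as "droplet", including the brightest. Reserve "ignore" for debris, dye in the gut lumen and signal outside the worm. Choose an exposure that leaves the spheres unsaturated, so that their outlines are accurate, and load every batch at 48 hours, because droplets are already shrinking by then.

If some class of object still looks doubtful, pass daf-2; glo-4 dauers through the chip at the same age, with the same dye and settings. They lack gut granules, so a pattern that remains in their raw images cannot owe much to those organelles. Train the network with the brilliant spheres in the droplet class.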